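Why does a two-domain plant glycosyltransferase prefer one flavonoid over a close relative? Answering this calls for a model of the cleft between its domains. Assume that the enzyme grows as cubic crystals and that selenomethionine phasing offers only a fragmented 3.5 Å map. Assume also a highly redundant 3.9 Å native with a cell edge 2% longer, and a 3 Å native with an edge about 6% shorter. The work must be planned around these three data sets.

The cleft will eventually be built at 3 Å, but that crystal should enter second. Taken as an averaging partner, a sharp crystal shrunk by about 6% reportedly gives unusable maps for one cubic two-domain protein. For the same protein, a blunter crystal only 1–2% different in edge improves the weak map enough to identify a domain. The reason for the contrast has not been settled.

Start cross-crystal averaging with the 3.9 Å native, even if its Rmerge is double. First verify that its outer-shell I/σ is strong and that it is not isomorphous with the selenomethionine crystal, since matching data bring little new phase information. Parallel runs with the sharp native and without a partner, under one mask and protocol, will show by their connectivity whether the plant enzyme behaves alike.

If it does, use each domain's averaged density as its own molecular replacement model in the shrunken cell. Accept a marginal top hit for trial if it lies close to the confident solution. Once the combined phases make both domains readable, build the cleft and compare the substrates there.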